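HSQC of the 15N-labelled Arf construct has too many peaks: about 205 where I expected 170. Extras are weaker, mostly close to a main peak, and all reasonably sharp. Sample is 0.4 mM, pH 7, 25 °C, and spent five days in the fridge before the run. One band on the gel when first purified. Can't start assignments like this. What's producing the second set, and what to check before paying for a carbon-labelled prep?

My best bet is a mixture of nucleotide states. Arf co-purifies with nucleotide, and N-terminally truncated constructs in particular can emerge as a GDP/GTP mixture, giving sharp, doubled peaks. Clipping during storage comes next, followed by slow conformational exchange or deamidation.

First exclude side-chain NH2 pairs, tryptophan indoles, folded arginine peaks and tag residues from your count. Then work through these:

1. Run a gel and intact mass on the NMR sample today, alongside a frozen aliquot if you have one. The original gel says nothing about storage, and only the mass will catch a few missing residues. Clipping often gives very sharp peaks at 7.8 to 8.5 ppm. If you find it, add an ion-exchange step and protease inhibitors, or trim the vulnerable end.

2. Heat-denature a small aliquot, spin, and run the supernatant on anion-exchange or ion-pair HPLC against GDP and GTP. Finding both strongly supports a mixture.

3. Load one nucleotide and repeat the HSQC, which is the decisive test. Use a 10- to 20-fold excess of GDP with EDTA about 2 mM above the magnesium concentration for an hour at 25 to 30 °C. Restore excess magnesium, then exchange into buffer with 2 mM magnesium and a little GDP. Repeat if conversion is partial. Use GDP first, because full-length Arf loads GTP poorly without lipid or detergent.

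4. If intact, uniformly loaded protein still shows doubling, record spectra at 15, 25 and 35 °C. Reversible population changes indicate conformational exchange, such as proline isomerisation, so choose the temperature favouring one form. Extras that grow irreversibly suggest deamidation or oxidation, for which pH 6.5 and fresh reductant help.

Before buying carbon label, make sure a fresh, loaded 15N sample stays unchanged for a week at 25 °C, roughly what the assignment experiments need. A few persistent minor peaks are workable, since triple-resonance spectra let you assign the major form regardless.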